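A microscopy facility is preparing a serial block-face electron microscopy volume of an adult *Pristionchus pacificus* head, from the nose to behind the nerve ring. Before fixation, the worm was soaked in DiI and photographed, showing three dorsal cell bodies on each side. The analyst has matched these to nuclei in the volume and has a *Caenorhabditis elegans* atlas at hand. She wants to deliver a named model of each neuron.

The volume inherits its three starting points from the dye, which selects whichever neurons take it up. If one homolog gains uptake and another loses it, three cells still glow. Matching the atlas's ASK, ADL, ASI row therefore establishes nothing certain, however fine the resolution.

Names must come from a feature independent of staining, so trace axons before dendrites. Find the one that bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. That is ADL, and in *P. pacificus* it belongs to the rearmost stained cell. Working forward gives ASK and then the putative ADF. The atlas would have mislabeled all three models.

The endings follow from the names. Expect single cilia on ADL and ASK. For ADF, include the bulbous compartment roughly 14 µm behind the nose and both cilia leaving it. Keep tracing continuous, since channel positions can differ between sides and the putative AWA also has two cilia.

Mark ADF as provisional, because its name depends largely on ending shape in very few reconstructed animals.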